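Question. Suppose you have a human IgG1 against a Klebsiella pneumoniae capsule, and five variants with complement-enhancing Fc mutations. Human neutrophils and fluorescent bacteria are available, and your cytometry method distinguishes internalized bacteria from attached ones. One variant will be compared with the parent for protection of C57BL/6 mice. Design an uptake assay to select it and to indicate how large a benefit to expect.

Model answer. Surface-bound bacteria are the familiar source of false uptake, but the stated method excludes them.

The design must allow for the fact that these molecules act through helper proteins, which the assay and the animal could draw from different species. An engineered gain is measured against a baseline, and that baseline can rise or fall when the helpers change.

The helpers here are complement, and the baseline is the parent. With pneumococci, a wild-type anti-capsular IgG1 can appear almost inactive in human serum, yet support phagocytosis in mouse serum and protect mice, probably owing to the difference in complement. This is not established for Klebsiella, but a human-only screen might similarly overstate the benefit.

I would therefore titrate all six antibodies twofold from 8 µg/mL in both C57BL/6 serum and human serum depleted of IgG and IgM. I would start at 2.5%, at which mouse serum supports pneumococcal uptake by human neutrophils, raising it only if a positive control barely exceeds background. Each serum needs its own heat-inactivated set (56°C, 30 minutes). If the suspicion is right, the parent's raw curve should lie closer to the variants' in mouse serum. I would select on the mouse curves and, if the gap narrows, plan for a smaller benefit.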